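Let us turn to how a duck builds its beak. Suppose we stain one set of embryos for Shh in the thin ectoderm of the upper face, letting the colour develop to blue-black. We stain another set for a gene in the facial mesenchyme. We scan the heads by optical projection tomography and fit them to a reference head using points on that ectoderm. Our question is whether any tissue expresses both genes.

You might predict a gap, because the stain blots out the ectoderm's autofluorescence and our landmarks end up too deep. Expect the reverse. The ectodermal signal maps down into the mesenchyme, and neighbours look like partners in the same tissue.

So keep that surface visible. Detect Shh with a peroxidase-linked antibody and fluorescent tyramide, skip the glutaraldehyde, and register on the anatomy. Support for this remedy is modest, and even fluorescent maps cannot reliably tell touching layers apart. Before claiming coexpression, label both genes in one head and section it.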